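Antibody staining is supposed to tell vaccine researchers which HIV envelope proteins are well made and properly cut. Yet a perfectly good candidate can look scarce, because a sugar chain hangs over the site being probed. Antibodies aimed elsewhere show that it is there.

A lipid overlay is supposed to tell you which spotted lipids a protein binds. Apply the blocking protein first and real partners can vanish, possibly smothered by the blocker. Add both proteins together and detection improves. In each case, apparent amount depends on access.

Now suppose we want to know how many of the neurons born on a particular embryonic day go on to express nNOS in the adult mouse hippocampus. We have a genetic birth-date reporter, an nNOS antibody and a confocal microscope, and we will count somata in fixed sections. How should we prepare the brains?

We too must treat our specimen before probing it, and whatever gets there first can shut the probe out. Our counterpart to the sugar and the blocker is probably the mesh of fixative crosslinks. With routine 4% paraformaldehyde, we risk badly underestimating this cohort's contribution.

We can't add fixative and antibody together, so we fix less, in strength as well as time. Use brief 1% paraformaldehyde, and never perfuse with 4%. Pilot one to four hours of cold immersion against 4% tissue. Expect pyramidal cells to stain, and don't dismiss them as background. And look along the processes, because cells that stain only there make your somatic count a minimum.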